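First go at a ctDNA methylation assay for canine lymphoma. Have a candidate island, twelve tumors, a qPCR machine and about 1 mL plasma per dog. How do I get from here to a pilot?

Start by confirming that the island is methylated in your tumors and unmethylated in normal dog leukocytes, which supply most background plasma DNA. Bisulfite sequence it in all twelve tumors, about ten age-matched healthy blood samples and, ideally, some reactive lymph nodes. If blood is methylated, change regions.

Design a methylation-specific probe assay of 70 to 100 bp over the cleanest CpGs, plus a CpG-free reference assay for converted canine DNA. Start with 400 nM primers, 200 nM probe, 60 °C annealing and 45 cycles. Make a positive control by treating dog DNA with M.SssI, then dilute it into leukocyte DNA to find your detection limit at plasma-like inputs.

Collect EDTA blood before any treatment, including steroids. Spin within two hours at 1,600 g, then at 16,000 g, for ten minutes each, and freeze at minus 80 °C. Expect only nanograms from 1 mL, with half or more potentially lost in conversion. Extract it all, elute converted DNA in about 15 µL, and use everything across two or three duplexed wells. Rehearse on spiked healthy plasma first.

For the pilot, run 10 to 15 lymphoma dogs and as many controls, including dogs with other illnesses, blinded and with the cutoff fixed beforehand. If tumors are positive but plasma is marginal, add a second marker or borrow a digital PCR instrument. You could also multiplex a second short assay elsewhere on the same island, ideally on the opposite strand, and count either as positive. It samples different molecules, so it may catch dogs missed when tumor copies are scarce. The gain in dog plasma is uncertain and false positives accumulate too, so compare one assay against both in cases and controls.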